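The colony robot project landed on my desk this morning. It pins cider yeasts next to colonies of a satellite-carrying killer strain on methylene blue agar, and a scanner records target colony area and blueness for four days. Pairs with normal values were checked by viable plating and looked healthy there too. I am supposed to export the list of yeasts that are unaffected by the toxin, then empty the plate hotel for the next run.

Keep the plates and examine cell shape before exporting anything as unaffected. Area, dye uptake and plating tell me about growth and survival. Cells can elongate with all three unchanged, and the white, raised growth that may reveal them can appear after scanning has stopped. Our software could simply count it as healthy colony.

I will repin the apparent negatives beside both the killer and a cured derivative, after verifying that the derivative lacks satellite double-stranded RNA and no longer kills. This comparison matters because neighboring colonies compete for nitrogen, and starvation also causes elongation.

I plan to inspect the plates on alternate days for a fortnight. That is a guess, since the response is known from very few pairings on lawns. A known halo-forming pair would let me check timing in our layout.

For about ten independent replicates, I will sample target edges facing each neighbor, plus an isolated colony, and calculate elongated cells divided by normal cells with a fixed cutoff. The export gets separate columns for inhibition, death and shape, with shape marked "not assessed" for now.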